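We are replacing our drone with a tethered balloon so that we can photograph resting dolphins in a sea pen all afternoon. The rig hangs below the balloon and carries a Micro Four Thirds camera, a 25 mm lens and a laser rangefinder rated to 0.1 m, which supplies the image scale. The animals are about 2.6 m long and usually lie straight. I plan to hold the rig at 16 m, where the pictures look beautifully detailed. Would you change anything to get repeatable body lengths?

Any percentage error in height becomes the same percentage error in length. Tilt and bad returns from water can make a laser rated to 0.1 m err by 0.3–0.4 m. At 16 m that is about 2%, outweighing pixel and posture errors for straight animals.

Raise the rig to about 45 m, if permitted, correct for tilt and smooth spurious readings. Expect roughly two to three times better precision with similar mean accuracy. These figures rest on limited drone evidence, so compare the scatter for a floating target of known length over separate ascents to both heights.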